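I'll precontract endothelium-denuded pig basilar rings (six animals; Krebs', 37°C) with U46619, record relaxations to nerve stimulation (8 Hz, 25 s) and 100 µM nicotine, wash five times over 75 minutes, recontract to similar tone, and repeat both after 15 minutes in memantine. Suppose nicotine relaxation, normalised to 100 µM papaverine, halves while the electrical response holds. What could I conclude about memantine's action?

Your transducer reports only smooth muscle tone, so it helps to trace how each stimulus lowers it. With the endothelium removed, relaxation in this artery comes mainly from nitric oxide released by perivascular nerves. Field stimulation fires those nerves directly, whereas nicotine must first activate nicotinic receptors, thought here to lie largely on sympathetic terminals that then recruit the nitrergic fibres. Nerve rundown, impaired nitric oxide synthesis or reduced muscle responsiveness should weaken both responses. The preserved electrical response, matched tone and papaverine normalisation argue against all of these.

What would you see if memantine did nothing? The main candidate for a false positive is desensitisation from the first nicotine dose, because that would also spare the electrical response. Nicotine at 100 µM certainly desensitises receptors while present. However, recovery generally takes seconds to minutes, and nicotine washes readily out of a thin ring. To explain your result, half the response would have to remain lost after five washes and at least 90 minutes at 37°C. That is unlikely after one brief exposure, so I would expect the second response to be close to the first. A parallel vehicle ring, or recovery after memantine washout, would document this.

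An electrical response near its ceiling could also conceal some downstream inhibition. But a brief 8 Hz train would need considerable reserve to stay unchanged while the nicotine response halved, which is unlikely if the two initial relaxations are of comparable size.

You could reasonably conclude that memantine, at that concentration, inhibits nicotine-evoked neurogenic relaxation upstream of nitric oxide release, leaving the nitrergic nerves and the muscle's ability to relax intact. The likeliest mechanism is block of nicotinic receptors on perivascular nerves, consistent with memantine's known channel-blocking activity. The experiment alone would not identify the receptor subtype or prove direct binding.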